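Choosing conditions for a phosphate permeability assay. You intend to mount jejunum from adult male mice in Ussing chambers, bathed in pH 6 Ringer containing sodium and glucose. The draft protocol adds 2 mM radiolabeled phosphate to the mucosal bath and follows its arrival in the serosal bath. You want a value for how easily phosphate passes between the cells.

Raise the gradient to about 70 mM, where flux is much greater and nearly the same either way. At 2 mM, absorption outruns movement in the opposite direction, so the draft protocol would give too high a passive permeability. If you need the lower concentration, clamp matched tissues to 0 mV and supply phosphate and tracer mucosally to one and serosally to the other. Compare their fluxes per unit area. Describe the 2 mM flux as mostly paracellular only if the two agree, and otherwise report the absorptive value as total permeability.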